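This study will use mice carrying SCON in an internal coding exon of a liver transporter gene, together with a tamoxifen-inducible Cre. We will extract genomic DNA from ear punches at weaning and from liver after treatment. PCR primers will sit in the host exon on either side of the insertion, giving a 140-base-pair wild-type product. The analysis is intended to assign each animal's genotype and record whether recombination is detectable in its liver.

Bands will be scored by size in the standard way. Artificial introns can complicate measurements made on RNA, because the cassette's donor sometimes joins the following native exon and the rest of the host exon is left out. That behaviour varies between laboratories' reports, and any later claim about this allele's expression will need its own splicing check. Our template, however, is genomic DNA. Splicing changes neither its primer sites nor the distance between them.

The wild-type allele will give 140 base pairs, the unrecombined insertion 140 + 189 = 329, and the recombined allele 140 + 55 = 195. Each run will include wild-type DNA, a known carrier and a no-template control, and will be repeated if a control fails.

Ear samples with only the 140 band will be called wild type, those with 140 and 329 heterozygous, and those with only 329 homozygous. Any liver showing the 195 band will be recorded as having undergone recombination, with no further assay required for that call.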